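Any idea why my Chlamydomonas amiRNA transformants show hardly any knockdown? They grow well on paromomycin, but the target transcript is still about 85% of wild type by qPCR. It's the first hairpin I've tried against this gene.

My best bet is an ineffective hairpin, which is common on a first attempt, although poor expression is a close second if you have tested only a few clones or a pool. Paromomycin resistance shows that the marker works, but the amiRNA cassette can still be truncated or silenced. A reading of 85% is within ordinary qPCR variation, so treat it as no knockdown.

Screen 20 to 30 fresh, independent clones in mid-log phase, since often only a minority knock down well. Check by PCR that the cassette is intact, and if the promoter is inducible, confirm the conditions (ammonium represses NIT1, for example). Then measure the mature amiRNA in a few clones by stem-loop RT-qPCR or a small RNA blot. Plenty of amiRNA with an unchanged target points to the design, while little or none points to expression or processing. In that case, sequence the hairpin and consider a vector with luciferase on the same transcript, so you can pick bright clones first.

I would order two or three new hairpins now rather than wait. Design them with WMD3 against different parts of the transcript, including the 3' UTR, and check the sites against your own strain's sequence. Run empty-vector transformants alongside as the baseline.

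The assay could also be hiding a real effect. Use DNase-treated RNA, a no-RT control and primers spanning the predicted cleavage site, because cleaved fragments can still amplify. Chlamydomonas amiRNAs can also repress translation with little change in mRNA, so check the protein or phenotype, if you can, before discarding these lines.

If several hairpins fail, try a CLiP insertion mutant or a Cas9 knockout. If the gene may be essential, use an inducible amiRNA instead, since constitutive expression would select against your best knockdowns. Retest good lines before each major experiment, as knockdown often fades with subculturing.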